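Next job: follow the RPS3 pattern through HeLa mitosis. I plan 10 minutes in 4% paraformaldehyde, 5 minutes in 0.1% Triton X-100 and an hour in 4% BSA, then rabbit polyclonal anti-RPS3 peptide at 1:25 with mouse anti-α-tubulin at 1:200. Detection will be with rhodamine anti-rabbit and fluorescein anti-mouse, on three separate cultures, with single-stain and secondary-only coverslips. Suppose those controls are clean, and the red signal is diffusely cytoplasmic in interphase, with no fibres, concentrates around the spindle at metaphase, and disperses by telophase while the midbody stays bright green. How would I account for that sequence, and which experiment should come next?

I start with an RPS3 molecule in interphase. It sits mostly in small ribosomal subunits throughout the cytoplasm, so diffuse staining makes sense. As the cell rounds up and its nuclear envelope breaks down, that molecule gains access to the forming spindle, where it could be retained until the spindle disassembles. Formaldehyde stops this traffic quickly relative to the length of metaphase, and Triton comes after crosslinking, so I doubt that processing would create the whole sequence.

Could the concentrated antibody simply be recognising α-tubulin? Clean single-stain and secondary-only coverslips wouldn't exclude that. However, binding strong enough to light up the spindle should also reveal interphase fibres and the densely packed midbody. The midbody's core can exclude antibodies, but the bright green signal shows that its tubulin is accessible. Both structures lack red enrichment, so ordinary tubulin cross-reactivity is a poor explanation. Recognition of some other mitotic protein remains possible with a peptide polyclonal, although nothing here specifically points to it.

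I also wonder whether the molecule is merely occupying available space. A metaphase cell is thick, and its spindle excludes many organelles, so an unbound protein can look somewhat brighter there. I would expect that to give a modest, smooth enrichment, and it would struggle to explain a pronounced concentration in confocal sections.

My working account is therefore that a pool of RPS3 associates transiently with the spindle or its surroundings and is released at mitotic exit. The images don't establish direct microtubule binding, or whether that pool is free or ribosomal. Next I would deplete RPS3 with two independent siRNAs, confirm the loss by blot, and repeat the staining in confocal sections alongside a soluble volume marker, early enough that cells still divide. I expect the spindle-region signal to fall with RPS3. The same coverslips would show whether spindle shape or chromosome alignment suffers, although reduced translation could also contribute to such defects.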